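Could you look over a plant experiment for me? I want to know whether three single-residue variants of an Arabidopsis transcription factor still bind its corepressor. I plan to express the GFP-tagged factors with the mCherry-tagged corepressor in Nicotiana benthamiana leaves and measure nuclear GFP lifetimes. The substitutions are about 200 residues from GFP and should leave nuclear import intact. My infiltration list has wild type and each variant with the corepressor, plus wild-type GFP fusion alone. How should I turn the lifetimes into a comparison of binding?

Add three infiltrations first, so that each GFP variant is also expressed without the corepressor. Your list assumes that all four donors start from the same lifetime. Yet a receptor fusion mutated far from its GFP can sit a few tenths of a nanosecond from wild type with no acceptor around, enough to erase a real FRET signal on paper. I can't say whether your factor will do that in leaves, but you needn't know where an offset comes from to correct for it.

On every imaging day, measure each donor plasmid alone and with the corepressor, using identical settings. Take about ten nuclei for each baseline. From amplitude-weighted lifetimes, calculate E = 1 − τDA/τD, dividing each variant's lifetime with corepressor by its own lifetime alone. Compare those efficiencies, since raw lifetimes blend binding with any baseline offset. If one baseline differs, take that construct's emission spectrum too.

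You can pool references later if their differences prove much smaller than the quenching you hope to resolve. For this round, infiltrate all eight combinations.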